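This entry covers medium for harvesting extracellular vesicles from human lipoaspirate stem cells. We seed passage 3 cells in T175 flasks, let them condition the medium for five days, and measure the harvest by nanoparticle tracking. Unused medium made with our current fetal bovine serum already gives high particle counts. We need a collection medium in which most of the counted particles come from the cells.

Use serum cleared with polyethylene glycol (PEG). Ultrafiltration at 100 kDa strips protein and growth factors, which can slow division even at 10% serum.

1. Combine four volumes of serum with one of sterile 50% w/v PEG 6000, and hold overnight at 4°C to precipitate vesicles.
2. Pellet them at 1,500 × g for 30 minutes.
3. Sterile-filter the supernatant, which retains about half the protein, and supplement at 5%.
4. Compare five-day cell counts with dilution-matched untreated serum, because supporting evidence is limited and stalled cells can look viable.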